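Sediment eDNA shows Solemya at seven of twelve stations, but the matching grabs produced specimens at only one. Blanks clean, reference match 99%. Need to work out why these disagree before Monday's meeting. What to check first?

Check grab penetration first. Solemya can burrow well below the 10 cm or so that a grab usually reaches, and is often sparse and patchy, so both results may be right. Compare logged penetration or sample volume at the successful station with the other six, and put read counts, positive replicates and sediment descriptions alongside.

These are the explanations I would consider, likeliest first.

1. The grabs missed them. Repeatable detections in organic-rich, sulphidic sediment, together with shallow bites, point this way. Look for Y-shaped burrows in any cores or profile images. Box cores reaching 30 to 50 cm are the direct test.

2. They were lost during processing. Juveniles can pass a 1 mm sieve, and the thin shells break easily. Recheck residues for glossy brown, fringed periostracum, and use a 0.3 or 0.5 mm mesh next time.

3. The DNA is present without resident adults. Transported material, larvae or old DNA would tend to give weak, patchy detections, perhaps declining away from the confirmed station. Treat these as unconfirmed until resampled.

4. DNA or reads leaked from the real positive. Clean blanks make this less likely, but can miss carryover on the grab or occasional tag jumping. See whether weak positives were collected just after the strongest sample or share an index with it. Fresh extractions test for laboratory transfer, but field carryover needs resampling.

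The 99% match is probably sound at genus level, though a quick BLAST search will show whether other taxa match equally well. Also compare sequence variants, since different, well-supported variants among stations argue against a single contaminating source.

Before Monday, the logs, read table and a few residues are achievable. I would report that Solemya DNA was detected at seven stations and specimens confirmed at one, with undersampling the leading explanation. Then propose deeper cores at the two strongest unconfirmed stations, plus sequencing one of your specimens as a local reference.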